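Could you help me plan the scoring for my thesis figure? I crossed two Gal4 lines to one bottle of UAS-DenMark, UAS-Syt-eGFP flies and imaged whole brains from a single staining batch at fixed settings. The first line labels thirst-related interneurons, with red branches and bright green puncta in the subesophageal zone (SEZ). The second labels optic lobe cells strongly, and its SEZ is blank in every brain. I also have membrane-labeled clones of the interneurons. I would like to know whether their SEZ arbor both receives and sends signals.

Go ahead with ordinary scoring, and treat puncta on the interneuron branches as putative output sites.

That reading becomes unsafe when the reporter stock contributes its own green staining to the SEZ. Such staining has been described, though only qualitatively, as a pattern that recurs with unrelated drivers. It calls for withholding the output claim until flies carrying only the reporter have been examined. Your optic lobe cross already answers the question for this stock. Those brains carry the same insertions, stained successfully and were imaged identically, so green that arose regardless of the driver would have appeared in their SEZ as well.

Use your clones to establish the shape of the arbor. Then work through single optical sections, since a projection can place a punctum over a branch at another depth. Record where DenMark lies and which puncta follow the branches. If the two share the arbor, write that the labeling suggests both input and local output in the SEZ, and show a representative section in your figure.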